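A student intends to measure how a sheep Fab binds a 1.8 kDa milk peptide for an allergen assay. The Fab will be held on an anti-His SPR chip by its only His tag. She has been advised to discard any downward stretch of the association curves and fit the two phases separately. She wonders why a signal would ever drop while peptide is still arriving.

**Why would it drop?** The cause is unsettled. Peptide binding may release some of the much heavier Fab, or peptide may accumulate on the reference and be over-subtracted.

**Will double referencing fix it?** No, because peptide-free blanks cannot cancel a peptide-dependent effect. Some human Fabs captured this way show the drop at high peptide concentrations despite subtraction, and she should allow for it with hers.

**What should she fit?** A global 1:1 model cannot fall during association. She should fit exponentials before any drop, take kon from the slope of their rates against concentration, fit dissociation separately for koff, and report koff/kon.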